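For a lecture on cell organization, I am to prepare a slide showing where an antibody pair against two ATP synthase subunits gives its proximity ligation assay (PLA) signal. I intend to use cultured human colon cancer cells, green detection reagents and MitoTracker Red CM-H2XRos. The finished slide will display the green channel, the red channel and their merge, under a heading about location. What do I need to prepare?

A PLA spot forms when two primary antibodies bind close enough for their PLUS and MINUS probes to support ligation of a DNA circle. Amplification copies that circle, and fluorescent probes light up the product where it sits. The red signal arises earlier, when living mitochondria take up the dye. My merge will therefore show the positions of those products against the network in the same cell.

I remember a caution about this combination. Bench experience with IF1 and β-F1-ATPase in HCT116 cells is that MitoTracker-loaded samples show fewer spots, by an unknown amount. That matters when someone reports spots per cell or compares their abundance between treatments. For such a job, I would count whole-cell projections of unstained cells and stain parallel coverslips for location.

My slide carries no count and compares no amounts. Stained cells still give spots that can be located, and the merge requires both labels together, so the straightforward preparation suits it. These are my steps.

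1. I will seed cells on coverslips, including a negative control that will lack one primary antibody.

2. I will load the living cells for the picture with 500 nM MitoTracker for 30 minutes.

3. I will fix in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100 and block.

4. After overnight incubation with the primary antibodies, I will add the PLUS and MINUS probes, ligate, amplify and mount with DAPI.

5. I will view the control with the same settings to make sure the signal I display stands above background.

6. I will choose a representative cell and capture green and red in the same optical plane. A projection could make objects at different heights appear to touch.

7. I will export the two channels and their merge with a scale bar, and describe only where the spots lie.

One stained set gives the lecture everything it needs, so that is what I will make.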